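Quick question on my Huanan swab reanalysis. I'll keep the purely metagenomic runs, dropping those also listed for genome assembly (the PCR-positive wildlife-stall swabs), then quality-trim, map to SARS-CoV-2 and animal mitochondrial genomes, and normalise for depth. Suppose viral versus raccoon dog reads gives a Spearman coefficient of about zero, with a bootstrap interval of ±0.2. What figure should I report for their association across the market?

I first want to know what that filter removes. It sounds like a technical exclusion, but these swabs are PCR-positive and come from the wildlife stalls, so they are the ones most likely to contain both viral and raccoon dog reads. Dropping them selects on both variables and probably pushes the correlation down. Neither depth normalisation nor bootstrapping can recover missing samples.

How much could that matter? An interval of ±0.2 suggests roughly a hundred samples. Restoring two that rank high on both measures would add roughly 0.06, and possibly considerably more if most samples are tied at zero. I wouldn't predict a strong correlation, but these few swabs could hold much of the co-occurrence in the dataset.

I also need to check how they were sequenced. An assembly listing doesn't itself mean viral enrichment, although amplicon or capture libraries would have incomparable viral counts.

So I wouldn't report zero ±0.2 as the market-wide association, because it describes only the retained subset. I'd restore every unenriched shotgun run, count each swab once, and report the recalculated coefficient alongside the filtered one. It will probably be somewhat higher, but its value requires that rerun. Any swabs available only as enriched libraries should be described separately.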